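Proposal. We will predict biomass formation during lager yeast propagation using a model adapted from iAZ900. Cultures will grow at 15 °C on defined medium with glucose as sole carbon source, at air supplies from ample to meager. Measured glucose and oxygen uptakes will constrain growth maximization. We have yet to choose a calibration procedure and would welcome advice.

Review. Uncounted maltose uptake is the usual worry with brewing strains, but your medium contains only glucose. My concern is that a best-case calculation is being pushed into scarcity. There, any mistaken reaction that relieves the shortage gets used, however well the model behaves under plenty.

In iAZ900, as in Yeast 7, a loop involving unsupported mitochondrial aspartate transport raises growth too far when glucose uptake is high relative to oxygen. Your adaptation may retain it, in which case you would underestimate the air that propagation needs.

Begin calibration with the network. Identify by its equation the counterpart of Yeast 7's r_1117 and bound it to (0, 0) throughout, leaving aspartate-glutamate exchange open. Plot growth residuals against the glucose-to-oxygen ratio before and after. If the loop matters here, the high-ratio residuals should fall. Where an excess persists, run parsimonious flux balance analysis on the worst condition, look for internal fluxes far above glucose uptake, and check the evidence for those reactions. Adjust ATP maintenance once the unsupported ones are dealt with.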